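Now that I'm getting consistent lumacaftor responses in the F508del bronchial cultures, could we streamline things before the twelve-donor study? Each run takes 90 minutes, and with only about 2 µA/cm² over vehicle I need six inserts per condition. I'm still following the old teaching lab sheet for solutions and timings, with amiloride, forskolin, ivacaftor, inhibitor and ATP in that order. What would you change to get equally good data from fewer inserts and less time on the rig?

I'd switch to elexacaftor/tezacaftor (3 and 10 µM for 24 to 48 hours), keeping ivacaftor acute. Rescue is usually several times larger than with lumacaftor, so three inserts may suffice. If lumacaftor itself is the question, try a basolateral to apical chloride gradient using sodium gluconate, unless you already use one.

Either way, check the sheet includes phosphate and apical sodium, since together they can boost corrected F508del current. If phosphate is missing, try 1.24 mM K₂HPO₄ plus 2.4 mM KH₂PO₄ in both baths, reducing KCl to match.

For time, move on at each plateau: roughly 15 minutes for equilibration, 5 for amiloride, 10 for forskolin, 5 for ivacaftor and 10 for inhibitor. Drop ATP unless you need a viability check on a nonresponder. That makes about 45 minutes.

Pilot this on two donors, using the scatter in inhibitor-sensitive current to set insert numbers, then fix the protocol. Run vehicle and treated inserts together, and treat donors as your sample size.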